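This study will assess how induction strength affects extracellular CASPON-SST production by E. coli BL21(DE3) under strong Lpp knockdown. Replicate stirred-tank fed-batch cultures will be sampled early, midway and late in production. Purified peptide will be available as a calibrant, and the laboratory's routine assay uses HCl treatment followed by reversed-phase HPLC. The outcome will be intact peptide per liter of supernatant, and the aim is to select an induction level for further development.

Primary titers will come from SDS-PAGE, because the routine assay often fails to detect nearly all the extracellular peptide in such cultures. Neither spike peaks nor agreement in microtiter plates will count as validation.

Cells will be removed by centrifugation. Supernatant that has been neither acidified nor filtered will be heated in SDS sample buffer and separated at several dilutions on 10–20% Tricine gels, each carrying a purified standard series. Age-matched knockdown cultures without product induction will reveal comigrating host proteins, and any strong overlap will require confirmation of band identity before quantification.

Following Coomassie staining, only intact peptide bands within the linear calibration range will be measured. Titer in g/L will equal band mass in micrograms divided by original supernatant loaded in microliters.

HPLC will be run on the same samples and reported separately. It may replace the gel only after the two agree across all three stages, with a fresh comparison after any change of medium, scale or knockdown strength. The induction level with the highest mean gel titer will advance.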